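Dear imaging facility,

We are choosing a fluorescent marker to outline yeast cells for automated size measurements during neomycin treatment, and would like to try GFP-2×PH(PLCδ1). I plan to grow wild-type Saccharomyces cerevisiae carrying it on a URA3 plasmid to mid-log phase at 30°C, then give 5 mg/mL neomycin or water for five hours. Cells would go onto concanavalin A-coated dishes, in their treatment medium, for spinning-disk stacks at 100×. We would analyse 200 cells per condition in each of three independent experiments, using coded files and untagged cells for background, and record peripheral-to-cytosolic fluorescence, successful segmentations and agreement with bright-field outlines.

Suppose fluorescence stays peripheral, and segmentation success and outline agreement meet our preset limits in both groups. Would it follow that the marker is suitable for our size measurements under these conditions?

Neomycin and this marker share a binding target. The PH domain of PLCδ1 reaches the plasma membrane by binding phosphatidylinositol 4,5-bisphosphate, and neomycin can mask the same lipid headgroup. In principle, treatment could release the probe into the cytosol or redistribute it, degrading outlines in just one group. Whether that happens in intact yeast depends on how much drug reaches the inner leaflet and how well it competes with a tandem domain.

The proposed trial tests that possibility at the intended dose and duration. Cells remain in their treatment medium during imaging, so washout cannot restore localization and conceal an effect. If fluorescence stays peripheral and segmentation meets its limits in both groups, any displacement is too small to defeat the purpose. A modest fall in the peripheral-to-cytosolic ratio would matter for measuring the lipid, but need not matter for locating an edge.

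A second risk is selective measurement. Plasmid copy number varies, and dim or sick cells could drop out, leaving an unrepresentative sample. Recording segmentation success in each group addresses this, while untagged cells establish the background. Uneven labeling between mother and bud could distort outlines, but that would appear as disagreement with bright-field images. The membrane lies inside the wall, so a small offset between the methods is expected and is covered by the agreement limits.

Finally, the probe could sequester some lipid, and concanavalin A attachment could slightly affect shape. Both groups share the construct and mounting, however, and the question is whether these cells can be outlined accurately. No claim is being made that lipid signaling is undisturbed.

Given the supposed results, it would follow with good confidence that the marker is suitable for size measurements in this strain under these treatment and imaging conditions. The main risk would have been tested directly and found unimportant, so the work should go ahead as planned.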